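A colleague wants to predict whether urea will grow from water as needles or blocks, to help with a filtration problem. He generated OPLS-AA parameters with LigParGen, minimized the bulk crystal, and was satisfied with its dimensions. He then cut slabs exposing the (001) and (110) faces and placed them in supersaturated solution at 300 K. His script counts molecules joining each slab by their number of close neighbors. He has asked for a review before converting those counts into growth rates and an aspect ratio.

Most people would begin by fitting slab size against time. However, a neighbor count also rises when molecules stick to a disordered lump, and that is the danger here. With LigParGen parameters, expect bulk urea to become a dense amorphous solid within nanoseconds, leaving no crystal faces to compare. A good minimized cell offers no protection. The server's molecule-specific charges make it effectively a different force field from tabulated OPLS-AA, and their much greater strength is the probable cause. This rests on short, fixed-angle simulations without a separate test of the charges, so he should confirm it in his own setup.

First, he should compare his charges with the tabulated ones, especially on oxygen and hydrogen, and prepare tabulated OPLS-AA as a control. GAFF-D3 is another good candidate.

Second, and most importantly, he should run each model as a periodic 5 × 5 × 5 bulk crystal for 10 ns or longer at 300 K and 1 bar, with each axis free to scale separately.

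Third, he should classify the outcome. The equivalent a and b axes may fluctuate about a common mean, but lasting separation with retained order means distortion. Disorder means an amorphous solid if translation and rotation have stopped, or a melt if they continue. Even useful models overpack somewhat.

Fourth, for ordered crystals only, he should subtract an isolated molecule's mean potential energy from the crystal's mean per molecule and compare the magnitude with the sublimation enthalpy. Amorphous urea can pass this comparison too.

Fifth, he should restart from another polymorph and at higher temperatures to reveal trapping, remembering that superheating prevents reading off melting points.

Finally, with the water model unchanged, he should examine density, radial distribution functions and diffusion (mean-square displacement slope divided by six) from dilute to supersaturated conditions. Excess density with slow diffusion suggests overbinding, which would also bias growth.

The aspect ratio should wait for slabs rebuilt with a model that passes both crystal and solution checks.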